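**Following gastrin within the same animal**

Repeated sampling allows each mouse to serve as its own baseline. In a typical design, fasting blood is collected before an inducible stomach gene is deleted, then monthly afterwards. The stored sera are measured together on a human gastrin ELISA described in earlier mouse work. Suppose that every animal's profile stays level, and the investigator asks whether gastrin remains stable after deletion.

Pairing removes variation between animals, but an unresponsive assay still draws level profiles. A human kit, however well cited, may miss frank mouse hypergastrinaemia. The evidence is slight, so each kit must be judged directly.

Measure several mutants that cannot secrete acid and are known to have high gastrin, alongside matched healthy mice. Spike recovery and dilution linearity should accompany this comparison, though neither establishes that the mouse hormone is recognised. Unless the mutants stand clearly above their controls, by about the anticipated margin, remeasure the whole series with a mouse-validated radioimmunoassay.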